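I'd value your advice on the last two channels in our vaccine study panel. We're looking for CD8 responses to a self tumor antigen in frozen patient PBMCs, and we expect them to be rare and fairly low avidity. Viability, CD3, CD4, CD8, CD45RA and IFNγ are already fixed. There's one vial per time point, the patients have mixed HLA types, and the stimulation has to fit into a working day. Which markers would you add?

I'd add TNFα and CD107a. Both work in a six-hour stimulation regardless of HLA type. TNFα lets you count cells positive for two functions, which cuts background sharply when responses are rare. CD107a can catch weakly stimulated cells that degranulate while making little cytokine, although it is too noisy to trust alone at these frequencies.

Thaw the evening before and rest the cells overnight. Stimulate 1 to 2 million per well with overlapping 15-mers at 1 to 2 µg/mL per peptide, adding the CD107a antibody at the start and monensin plus brefeldin A after an hour. Give the matched DMSO control as many cells as the antigen well, since it sets your detection limit, and use a smaller CEF or SEB positive control. Put both new markers on bright fluorophores, stain CD3 after permeabilization because it downregulates, and acquire everything.

CD137 would be attractive if you could stimulate for 18 to 24 hours, but surface expression is still suboptimal at six. I'd swap CD107a for CCR7 only if memory subsets are a stated endpoint, since CD45RA alone can't separate naive from TEMRA cells. Multimers would cover only some of your patients.

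Before opening study vials, rehearse on donor cells with a titrated viral peptide and fix your positivity rule, such as at least 20 events positive for two functions and three times background. That rule misses cells that only degranulate, so track those as an exploratory endpoint with its own cutoff, based on the spread of your DMSO controls. Run each patient's time points together.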